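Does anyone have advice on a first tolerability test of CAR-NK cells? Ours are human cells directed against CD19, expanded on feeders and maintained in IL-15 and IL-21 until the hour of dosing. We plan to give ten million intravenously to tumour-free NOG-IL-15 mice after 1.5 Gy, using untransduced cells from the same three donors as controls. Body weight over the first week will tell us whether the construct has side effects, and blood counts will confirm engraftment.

The phrase "until the hour of dosing" stands out. Even unmodified NK cells, delivered that activated, can cause acute, donor-dependent weight loss and obscure your construct's effects. Wash both products and keep them free of all cytokines, IL-15 included, for the final two to four days, trying two first. This generally preserves engraftment. Use 0.9 Gy four days beforehand, because 1.5 Gy itself makes this strain lose weight. Evidence is scant, labs disagree, and CAR cells may behave differently, so check viability and pilot each donor beside irradiation-only mice with daily weights.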